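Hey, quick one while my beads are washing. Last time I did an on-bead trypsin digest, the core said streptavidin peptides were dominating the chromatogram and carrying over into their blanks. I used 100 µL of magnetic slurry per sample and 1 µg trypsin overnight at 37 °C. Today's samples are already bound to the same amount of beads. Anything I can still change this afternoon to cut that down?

Yes, shorten the time the beads spend with trypsin. After detergent-free washes, add about 80 µL of 2 M urea, 50 mM Tris pH 8 and 1 mM DTT with 0.4 µg trypsin, and shake for an hour at 25 °C. That releases most bound protein as fragments while folded streptavidin stays largely intact.

Collect the supernatant, pool it with two small rinses, and put it on the magnet again to remove stray beads. Reduce, alkylate and finish overnight with 0.5 µg fresh trypsin. Treat all samples alike, and freeze the beads in case recovery is low.

Ask the core to inject a small test amount first. Next time, titrate the slurry, since 20 to 30 µL may be enough, or use protease-resistant streptavidin beads.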